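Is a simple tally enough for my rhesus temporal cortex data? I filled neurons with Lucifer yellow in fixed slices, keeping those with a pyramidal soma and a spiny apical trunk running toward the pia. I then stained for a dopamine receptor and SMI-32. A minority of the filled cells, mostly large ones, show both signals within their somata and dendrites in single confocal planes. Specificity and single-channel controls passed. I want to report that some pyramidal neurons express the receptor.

The customary reading takes receptor overlap with SMI-32 as pyramidal expression, and its weakness is that SMI-32 also labels certain large multipolar neurons, probably interneurons. That matters when a few double-labeled cells are assigned a type from the stain and their size alone. In that situation the whole subset could be misidentified, and you would need their shapes and a marker such as neurogranin before naming them.

You selected your cells from dye fills, though. Each had already shown a pyramidal body and a spiny apical trunk before any antibody was applied, so a multipolar interneuron had no way into your sample through SMI-32. You also located the receptor signal inside those same filled cells. The fact that the positives are few and large casts no doubt on what they are.

Go ahead with the tally. Apply one receptor threshold throughout, divide the positive filled cells by all the filled cells scored, and give the result for each animal. Describe your selection criteria, and report expression in a subset of the pyramidal neurons you sampled.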